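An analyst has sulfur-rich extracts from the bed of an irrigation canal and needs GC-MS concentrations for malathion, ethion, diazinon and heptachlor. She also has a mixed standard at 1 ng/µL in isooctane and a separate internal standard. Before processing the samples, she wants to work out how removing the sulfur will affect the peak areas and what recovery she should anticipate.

A peak area is proportional to the amount injected. Dividing by the area of an internal standard added after cleanup cancels differences in final volume and injection, leaving a ratio Q. If a fraction f survives treatment, Q(treated) = f × Q(untreated), so

recovery (%) = 100 × Q(treated) / Q(untreated).

Now consider what sets f. Copper captures sulfur at its surface, where pesticides may also react. In a simple first-order model, f = exp(−kSt/V), with surface rate constant k, copper area S, time t and liquid volume V. For spheres of total mass m, density ρ and diameter d, S = 6m/(ρd). Tenfold wider particles therefore make the exponent ten times smaller at equal mass.

Thus the severe losses associated with fine powder cannot simply be assigned to granules, and doing so can understate recovery by tens of percentage points. Small exponents also bring recoveries close together, so ranking the pesticides by reactivity overstates their differences. In practice she should anticipate about 85–90% for each from solvent. Tetrabutylammonium sulfite offers no overall gain in gentleness.

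Surface area is the probable explanation, but its effect has not been separated from those of rinsing and temperature, so she needs the entire procedure:

1. Select high-purity copper of 10–40 mesh.
2. Activate with concentrated hydrochloric acid, followed by three rinses apiece of ultrapure water, methanol and dichloromethane, in sequence.
3. Add about half a teaspoon repeatedly until the newest portion remains untarnished.
4. Refrigerate overnight, supplying more if tarnishing continues.
5. Determine recovery in triplicate, alongside a treated blank for plasticizers. Investigate size, acid carryover and dose if results fall well short of 80%.

The expectation has only narrow support and does not extend to heating, longer contact, other solvents, much lower concentrations or sediment itself. She should finish by spiking a canal extract, deducting the native amount, and verifying both recovery and loss of the sulfur peak at m/z 64 and 256.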